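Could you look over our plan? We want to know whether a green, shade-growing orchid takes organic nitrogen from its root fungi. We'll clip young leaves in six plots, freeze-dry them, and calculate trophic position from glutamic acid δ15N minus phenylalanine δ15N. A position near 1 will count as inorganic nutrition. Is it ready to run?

Your subtraction treats one measurement as a fixed baseline. If the process under study moves that baseline too, a real effect shrinks. In protein pull-downs, for instance, binding can keep more bait protein on the beads, so dividing captured partner by bait understates differences in binding.

Your baseline is phenylalanine (Phe). In the few fungus-fed plants measured, it sits 11–20‰ above the fungus, while glutamic acid (Glu) barely changes. Their difference therefore looks autotrophic. Evidence in green plants is preliminary, but I'd suspect that your rule could dismiss a real fungal supply.

Before starting, add several autotrophs from each plot of about 2 × 2 m, and pure fungal tissue if possible. Compare the orchid with both, one amino acid at a time. Uptake is supported if Glu and Phe both clearly exceed the neighbours' values, and Phe has gained more than Glu relative to the fungus.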